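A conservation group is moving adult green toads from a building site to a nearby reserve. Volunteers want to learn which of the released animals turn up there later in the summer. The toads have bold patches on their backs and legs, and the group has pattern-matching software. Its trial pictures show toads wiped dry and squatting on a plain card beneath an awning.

Question 1. Why might these pictures match poorly?

Warts and muscles cast shadows even under an awning. The shadows obscure pigment and give the software false features, while squatting tucks leg patches out of view.

Question 2. How should the volunteers take the pictures?

They should rinse each toad, then briefly submerge it in a plain tub of shallow, clean, amphibian-safe water, which suppresses shadows and shine. Because a swimming toad keeps changing posture, one person holds its ankles and gently draws the legs back, untwisted and a little flexed, leaving the patches uncovered. Another photographs the whole back and legs squarely through still, shaded water, without flash.

Question 3. How can they tell whether it works?

Success in frogs does not guarantee success in toads outdoors. They should search a realistically large catalogue with verified recaptures, each having one true match. The fraction whose match falls outside the top 1, 10 or 20 is the false rejection rate at that rank, and shows how many candidates need checking by eye.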